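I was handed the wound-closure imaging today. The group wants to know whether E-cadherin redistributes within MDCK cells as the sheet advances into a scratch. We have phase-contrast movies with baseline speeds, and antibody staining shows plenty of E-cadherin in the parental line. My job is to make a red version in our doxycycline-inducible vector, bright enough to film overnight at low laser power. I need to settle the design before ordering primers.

Above all, I must put mCherry in place of the tail as well as deleting EC2–EC4. Extra intact cadherin could hold the cells back. Saving the tail for targeting is tempting, but without adhesion that gives me something like a dominant negative, probably soaking up catenins. Sideways pairing with the cells' own E-cadherin should provide the targeting anyway.

That leaves the signal peptide, prodomain, EC1, EC5, membrane span, its few trailing charged residues and mCherry.

I am extrapolating from a little evidence on neuronal Cadherin-2, so I need my own controls. I will mix expressing and parental cells, induce shortly before scratching, and see whether the brightest keep pace and direction. Looking healthy will not count. A well expressing the dominant negative will show me what interference looks like. I also need colocalization and co-immunoprecipitation with full-length E-cadherin-GFP, plus a membrane dye to distinguish internal signal.

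After that, I can measure front, middle and rear thirds against each cell's total, keeping resting and extending cells apart. Any claim about exact native amounts will need a knock-in.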